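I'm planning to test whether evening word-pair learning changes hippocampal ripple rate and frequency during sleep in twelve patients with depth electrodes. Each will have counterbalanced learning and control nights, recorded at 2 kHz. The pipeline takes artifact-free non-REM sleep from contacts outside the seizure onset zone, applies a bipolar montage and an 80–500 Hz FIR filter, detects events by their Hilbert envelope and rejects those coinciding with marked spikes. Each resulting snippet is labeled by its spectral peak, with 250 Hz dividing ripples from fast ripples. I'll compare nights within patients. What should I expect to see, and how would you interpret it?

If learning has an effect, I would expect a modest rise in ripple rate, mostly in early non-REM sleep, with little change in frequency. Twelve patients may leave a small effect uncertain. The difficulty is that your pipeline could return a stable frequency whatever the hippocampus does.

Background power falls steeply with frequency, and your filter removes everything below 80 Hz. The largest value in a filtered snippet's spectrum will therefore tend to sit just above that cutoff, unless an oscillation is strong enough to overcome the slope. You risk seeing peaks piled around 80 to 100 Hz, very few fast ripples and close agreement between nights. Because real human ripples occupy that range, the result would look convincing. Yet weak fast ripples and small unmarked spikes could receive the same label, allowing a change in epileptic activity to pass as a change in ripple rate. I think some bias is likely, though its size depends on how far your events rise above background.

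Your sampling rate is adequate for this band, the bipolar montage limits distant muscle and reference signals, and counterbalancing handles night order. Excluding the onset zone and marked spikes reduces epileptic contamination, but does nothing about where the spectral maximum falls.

A pile-up at the cutoff could have another source, which appears if I ask what an event just outside the band would look like after filtering. A few large cycles at 70 Hz spread power well past 80 Hz, however steep the filter. The detector would fire, spike rejection would have no reason to object, and the remaining spectral shoulder would pass for a slow ripple. More such gamma after learning could raise your apparent ripple rate and lower its frequency, by an amount I cannot predict.

I would therefore measure every event on the unfiltered bipolar trace, with line noise dealt with and the background slope removed, and let the peak search run well below 80 Hz. Count events peaking under 80 Hz separately as gamma before dividing the rest at 250 Hz. Check borderline cases against raw cycle spacing, where intervals above 12.5 ms indicate gamma. Then compare nights with the patient as the unit, interpreting only changes that survive this separation as effects on ripples.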